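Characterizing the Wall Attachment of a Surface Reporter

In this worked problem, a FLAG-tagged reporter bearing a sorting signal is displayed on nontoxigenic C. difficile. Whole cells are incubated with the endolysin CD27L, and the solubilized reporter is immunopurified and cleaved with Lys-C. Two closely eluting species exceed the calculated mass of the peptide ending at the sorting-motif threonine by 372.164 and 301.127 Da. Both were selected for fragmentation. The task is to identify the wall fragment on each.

Begin with the lighter species. Glu contributes 129.0426 Da and meso-diaminopimelate (mDAP) contributes 172.0848 Da, which accounts for the whole addition. This stem has no alanine. A candidate list built on CD27L's presumed amidase activity would miss it, because every entry would start with L-Ala. For whole-cell digests, always list stems with and without that residue.

The heavier species contains one alanine more. Although it fits an ordinary tripeptide exactly, it most likely starts at D-Glu and ends in D-Ala. Test this by seeking a 129.043 Da loss that leaves y ions shifted by 243.122 Da, showing that Glu departs while alanine stays. An 89.048 Da loss marks C-terminal alanine. A stem starting with L-Ala should lose 71.037 and 200.080 Da instead. Accept an order only when several ions agree and the reporter's own residues cannot explain them.

If the spectra are uninformative, draw D-Glu first and mark the order provisional. The generality of this trimming is unknown, as is its source. Digesting purified, enzyme-free walls tests whether cellular hydrolases are needed.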